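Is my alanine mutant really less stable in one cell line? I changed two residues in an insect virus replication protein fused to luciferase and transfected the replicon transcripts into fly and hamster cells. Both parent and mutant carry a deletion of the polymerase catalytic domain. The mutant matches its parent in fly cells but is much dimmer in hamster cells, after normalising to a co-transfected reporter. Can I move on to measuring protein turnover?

Yes, go ahead. A mutant that looks normal in only one host needs its RNA sequenced when that RNA is being copied, because wildtype revertants can arise, take over and supply the signal. Both of your constructs lack the polymerase catalytic domain, so nothing is copied or selected, and the light comes from the transcripts you delivered.

Take the mutant-to-parent ratio in each line at face value. Then block translation with cycloheximide and compare the proteins' half-lives, checking RNA levels too, since lower output need not mean faster protein degradation.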